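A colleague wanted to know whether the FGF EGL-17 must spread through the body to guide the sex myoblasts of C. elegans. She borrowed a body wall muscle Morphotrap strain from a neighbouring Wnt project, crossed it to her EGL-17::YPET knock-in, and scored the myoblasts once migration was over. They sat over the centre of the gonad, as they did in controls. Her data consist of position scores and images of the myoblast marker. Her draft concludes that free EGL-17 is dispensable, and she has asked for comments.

Withhold that conclusion until you have imaged ligand on the muscles. Morphotrap can capture Wnt yet collect no visible EGL-17::YPET, despite the compatible tag, so these myoblasts may have had their usual supply. Express the ligand's receptor isoform, EGL-15(5A), in body wall muscle instead. Check that ligand appears on muscle only with this transgene. Then compare ligand in correctly positioned myoblasts with stage-matched controls, since distance from the source affects uptake. Expect only about half the cells to be misplaced, because depletion is partial and little ligand can suffice for migration.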